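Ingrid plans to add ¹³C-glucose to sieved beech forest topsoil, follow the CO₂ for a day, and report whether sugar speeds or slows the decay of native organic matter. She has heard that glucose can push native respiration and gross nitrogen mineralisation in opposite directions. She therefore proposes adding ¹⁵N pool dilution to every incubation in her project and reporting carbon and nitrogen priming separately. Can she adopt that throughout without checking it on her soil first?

She should check first, because beech topsoil may behave differently. In sieved spruce organic horizon, a large glucose pulse cuts first-day native respiration by roughly 10–30% while gross mineralisation rises about three- to tenfold. Small pulses generally do less. The likeliest source of the ammonium is organic matter that microbes attack for nitrogen, though they could be recycling their own.

She can compare water, a realistic dose and a high dose in triplicate, at equal moisture. Gas jars give native CO₂ by ¹³C partitioning. All jars receive the same ¹⁵NH₄Cl, and parallel sets are extracted with KCl at 0, 4 and 24 hours. With M as ammonium-N per soil mass, which must stay measurable, and E as its ¹⁵N atom% excess:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

If the fluxes oppose each other, reporting each as amended minus control is a sensible first attempt. Calling decay faster or slower should await measurements of biomass nitrogen and breakdown itself. She should run this pilot and let it decide whether the whole project needs ¹⁵N.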